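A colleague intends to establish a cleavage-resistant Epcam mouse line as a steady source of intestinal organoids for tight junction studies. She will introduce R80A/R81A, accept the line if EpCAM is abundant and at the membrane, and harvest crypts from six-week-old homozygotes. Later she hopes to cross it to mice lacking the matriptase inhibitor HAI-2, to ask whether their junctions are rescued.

Review: Her donors would not reach harvest age. R80A/R81A homozygotes have severely leaky intestines and die at two to three weeks, much like Epcam knockouts, although the protein passes both her checks.

She should make R80Q or R80L, leaving Arg81 intact. Either prevents most of the excess cleavage caused by HAI-2 loss, though the mice develop colonic damage and live only two to three months. Before banking organoids or starting rescue crosses, she should compare survival, gut histology and permeability with wild-type littermates, Epcam knockouts and intestinal matriptase knockouts, and reject any line resembling the Epcam knockout.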